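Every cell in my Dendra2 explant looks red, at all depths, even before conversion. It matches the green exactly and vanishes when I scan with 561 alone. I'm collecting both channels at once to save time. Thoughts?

This is green emission bleeding into your red detector. Dendra2's green form has a long emission tail, and real converted protein would still show with 561 alone, so your explant is fine.

- Switch to sequential scanning, with 488 and the green detector in one track, and 561 and the red detector in the other. Switching by line keeps the channels aligned and roughly doubles scan time.
- Collect about 500 to 540 nm for green and 575 to 650 nm for red, then confirm that an unconverted area is dark in red.
- To win back time, scan bidirectionally, crop the field or take green only occasionally, which also reduces unwanted conversion by 488.

For existing unsaturated images, measure the red to green ratio in unconverted tissue at identical settings and subtract that fraction of green.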